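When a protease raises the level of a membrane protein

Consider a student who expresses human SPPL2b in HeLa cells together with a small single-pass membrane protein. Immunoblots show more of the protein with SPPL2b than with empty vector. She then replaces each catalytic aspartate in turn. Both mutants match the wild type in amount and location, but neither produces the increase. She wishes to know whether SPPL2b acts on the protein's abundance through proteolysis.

An intramembrane protease's catalytic aspartates can serve two purposes: cleaving substrates and binding an uncleaved partner protectively. Replacing either may abolish both, falsely implicating proteolysis.

To separate them, include a normally expressed and localized PAL-motif mutant, whose aspartates remain. Assay every construct for cleavage of a known substrate and for partner binding, using co-immunoprecipitation corrected for partner recovery.

An inactive mutant that still raises abundance shows that proteolysis is not required. When all inactive mutants lose the effect, preserved binding points toward proteolysis, whereas lost binding leaves the question open.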